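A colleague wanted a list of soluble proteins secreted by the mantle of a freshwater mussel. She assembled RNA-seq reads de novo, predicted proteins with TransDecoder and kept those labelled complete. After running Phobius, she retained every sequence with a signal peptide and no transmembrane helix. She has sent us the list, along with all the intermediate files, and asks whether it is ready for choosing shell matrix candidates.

The list is probably too short, and the place to look is among her rejected membrane proteins. TransDecoder sometimes begins upstream of the true start codon, even in a "complete" sequence. The added residues move a signal peptide inward, where Phobius can read it as a transmembrane helix.

She should restore the 5′-partial sequences, which may hold whole proteins, and run Phobius on everything. Next, she should pick out proteins with no signal peptide and a helix beginning within roughly 70 residues, an untested starting window. For each, she should find the nearest methionine upstream of the helix, delete everything before it and rerun Phobius. The new start stands only if a signal peptide appears. Sequences without such a methionine remain unresolved. Only after merging the rescues with the first-pass positives should she remove proteins that still have helices.

A trimmed membrane anchor can also pass this test, and the error rate is unknown. She should therefore flag each rescue, check that homologs begin near its new start and confirm cleavage with a second predictor.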